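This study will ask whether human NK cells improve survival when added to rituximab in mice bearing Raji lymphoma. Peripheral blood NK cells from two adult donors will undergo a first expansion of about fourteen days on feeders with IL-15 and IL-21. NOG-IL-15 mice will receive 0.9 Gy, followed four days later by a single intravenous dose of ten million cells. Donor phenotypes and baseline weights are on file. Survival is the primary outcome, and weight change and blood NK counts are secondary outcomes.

Cytokines will be withdrawn for the last forty-eight hours of culture. The cells, grown in excess, will be washed and returned to RPMI with 10% serum alone at one million per mL. Maintaining stimulation until harvest might seem to protect potency, but it risks abrupt, donor-dependent weight loss in the first two days. Any resulting euthanasia would distort survival in precisely the arms receiving NK cells. Rested cells appear to keep both their persistence and their antibody-dependent killing in these hosts.

Because the supporting evidence is sparse, each donor must qualify. Paired staining must show a drop in CD69 without loss of viability, CD16, NKp46 or NKG2D. Irradiated pilot mice must maintain weight, have negligible plasma human IFN-γ and retain human CD45⁺CD56⁺ cells near day 21. Otherwise, we will try four days of withdrawal or recruit another donor.

Survival will be compared among untreated, NK-only, rituximab-only and combination arms, with daily weights and approved humane endpoints. Since mouse myeloid cells also engage rituximab, attributing its effect to human NK cells will require Fcγ receptor knockout hosts.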